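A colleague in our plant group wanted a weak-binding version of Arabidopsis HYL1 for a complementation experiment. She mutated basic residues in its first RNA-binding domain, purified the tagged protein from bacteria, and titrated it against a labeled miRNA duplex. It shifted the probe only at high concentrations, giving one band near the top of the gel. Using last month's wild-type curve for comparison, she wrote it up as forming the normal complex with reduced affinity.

The gel supports weaker apparent binding, but it does not establish a normal complex. HYL1 can self-associate, and proteins of this kind sometimes respond to the loss of one RNA-binding surface by assembling into larger particles. A lone band high in the gel is compatible with that. Any plant phenotype might then reflect altered assembly as well as lost affinity.

She should rerun the mutant alongside dilute and concentrated wild type to mark the usual complexes. Because the substitutions alter charge, the essential addition is a sizing column. Both proteins should be run with duplex at three or more concentrations bracketing their binding midpoints, with fractions immunoblotted. Duplex alone shows where free RNA elutes, and protein alone shows whether it assembles unaided.

A constant size matching wild type would support her description and allow a direct Kd comparison. A growing size would mean reporting an apparent Kd with the masses and checking the domain's role with a verified monomeric fragment.

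Neither outcome should be assumed. Even related proteins differ, and a tagged preparation in buffer may behave differently from the protein in a plant.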